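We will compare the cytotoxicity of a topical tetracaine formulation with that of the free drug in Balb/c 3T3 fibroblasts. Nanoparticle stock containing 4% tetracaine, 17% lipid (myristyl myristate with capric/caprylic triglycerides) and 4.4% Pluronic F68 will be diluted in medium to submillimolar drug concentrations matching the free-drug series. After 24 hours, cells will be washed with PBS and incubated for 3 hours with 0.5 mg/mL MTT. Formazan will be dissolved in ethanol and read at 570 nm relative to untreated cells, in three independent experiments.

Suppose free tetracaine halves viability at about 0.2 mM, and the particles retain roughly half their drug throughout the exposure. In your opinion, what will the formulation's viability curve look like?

The dilution determines how much carrier accompanies the drug. A 4% tetracaine stock is about 150 mM, so reaching 0.2 mM takes a roughly 750-fold dilution, leaving about 0.22 mg/mL lipid and 0.06 mg/mL Pluronic. These amounts double at 0.4 mM and approach 1.1 and 0.3 mg/mL near 1 mM.

Carrier toxicity could offset the protection from encapsulation. To erase it, the carrier would have to cause substantial injury at only 0.2–0.5 mg/mL lipid. Wax esters and triglycerides are generally mild at such levels, and the Pluronic is well below the roughly 1 mg/mL commonly added to culture media. Residual particles or lipid uptake could also alter the MTT signal, but washing removes most of the suspension before the assay. Both effects are most plausible at the highest doses, where matched drug-free particles would reveal them, and neither is likely to dominate the midpoint.

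Release is the other consideration. Small lipid particles can equilibrate with medium much faster than 24 hours, and complete release on dilution would make the two curves coincide. The stated retention of half the drug throughout exposure excludes that outcome. Cells could still ingest loaded particles, but a fibroblast monolayer should take up only a small share, and tetracaine crosses membranes readily enough for its cellular level to be governed mainly by the free concentration outside.

The formulation should therefore give a declining sigmoid of similar shape to that of free tetracaine, shifted about twofold to the right, with 50% viability near 0.4 mM total drug. At 0.2 mM it should resemble free drug at 0.1 mM, and at 0.8 mM it should resemble free drug at 0.4 mM, with viability well below half. The series should extend to about 0.8 mM to capture that fall. The shift reflects lower drug availability, with tetracaine's intrinsic toxicity unchanged.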